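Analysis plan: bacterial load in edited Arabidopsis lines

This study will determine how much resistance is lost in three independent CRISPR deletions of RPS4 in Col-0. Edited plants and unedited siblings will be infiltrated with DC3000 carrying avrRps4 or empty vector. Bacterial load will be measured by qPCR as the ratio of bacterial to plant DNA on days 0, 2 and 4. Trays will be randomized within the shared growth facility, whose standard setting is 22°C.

The primary analysis will use plants grown and infected at 24°C, with a secondary set at 22°C. The standard setting alone could make true deletions look harmless, because cool-grown Columbia has backup resistance, partly from SNC1. That backup restricts bacterial growth itself, so it affects qPCR just as it affects plating. Temperature will be recorded at canopy level, with humidity and lighting matched.

For each line, day and temperature, protection will equal the mean log10 DNA ratio with empty vector minus that with avrRps4. Sibling protection minus edited-line protection will estimate the nonredundant effect of RPS4. A subset will be plated, since qPCR also detects dead cells.

Strong, equal protection will trigger a slightly warmer retest before any claim of redundancy. Unprotected siblings will prompt a check for excess heat or assay failure.

Support for 24°C is limited and laboratories disagree, so a pilot will test both settings locally. Differences will be confirmed in independent sowings and reported by temperature and accession, without pooling temperatures.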